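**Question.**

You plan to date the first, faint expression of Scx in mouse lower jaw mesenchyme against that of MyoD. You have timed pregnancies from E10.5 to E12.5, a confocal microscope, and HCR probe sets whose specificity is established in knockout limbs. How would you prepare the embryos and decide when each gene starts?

**Model answer.** Off-target binding is the obvious worry, but the knockout validation addresses it. The harder requirement is a trustworthy negative from within compact material, where an applied reagent may never meet its target. Similarly, an enzyme added to intact bacteria can leave wall-bound contaminants in a protein preparation, probably because some wall is out of reach.

Jaw mesenchyme may likewise obstruct probes. Fixed whole mounts miss early Scx there, dating it late and suggesting falsely that it follows MyoD.

I would therefore score both genes on fresh-frozen sections, since neither limb signal nor more probe certifies a whole-mount negative. I would stage each embryo, freeze its head unfixed, cut serial 12–20 µm sections and fix on the slide. Onset requires signal above no-probe controls in adjacent sections from several embryos. If my youngest stage were positive, I would report "at or before" that stage.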